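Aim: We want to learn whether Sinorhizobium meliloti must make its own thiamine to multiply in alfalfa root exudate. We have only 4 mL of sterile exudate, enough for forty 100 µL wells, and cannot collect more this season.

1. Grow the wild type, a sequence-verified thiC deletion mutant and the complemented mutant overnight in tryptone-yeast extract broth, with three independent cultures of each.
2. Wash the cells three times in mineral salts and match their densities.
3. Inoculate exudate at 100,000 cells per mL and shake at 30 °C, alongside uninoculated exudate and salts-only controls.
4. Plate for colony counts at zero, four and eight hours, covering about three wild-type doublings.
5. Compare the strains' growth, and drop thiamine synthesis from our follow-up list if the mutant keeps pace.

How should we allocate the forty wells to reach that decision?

Three doublings amount to only an eightfold increase, and these cells will come from a broth rich in thiamine from yeast extract. Washing removes the vitamin around them but leaves the thiamine pyrophosphate inside. Because that cofactor is reused and needed in small amounts, I think a mutant could plausibly keep pace for eight hours on its inherited supply. Step 5 would then discard the pathway even if the exudate contained no thiamine at all.

I am not worried about broth carried over after three washes, and sequence verification and complementation cover the identity and side effects of the deletion. The salts-only control does not settle my concern, though. Without a carbon source, cells should barely grow whatever their vitamin reserves. More replicates over the same eight hours would only measure the ambiguous result more precisely.

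What I need is enough growth to dilute those reserves away. Since exudate may support only a modest density, serial transfer seems safer than simply incubating longer. I would also grow the starters in defined medium without thiamine until the mutant slows, which costs no exudate.

I would allocate twelve wells to each of three successive passages. Each passage would contain three independent cultures of the wild type, the mutant, the complemented mutant and the mutant with added thiamine. The remaining four wells would hold uninoculated exudate. Inoculate as planned, count colonies from small samples at the start and end of each passage, and transfer about one part in twenty once the wild type has grown about twentyfold. That gives roughly thirteen doublings. Alongside, passage the same inocula in thiamine-free defined medium with a carbon source, where the mutant must stop while the wild type continues for the test to count.

If the mutant stalls in exudate and thiamine rescues it, keep synthesis on the list. If it keeps pace throughout while failing in the defined medium, I would be fairly confident that the exudate supplies thiamine or a usable precursor, and would drop the requirement for thiC.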